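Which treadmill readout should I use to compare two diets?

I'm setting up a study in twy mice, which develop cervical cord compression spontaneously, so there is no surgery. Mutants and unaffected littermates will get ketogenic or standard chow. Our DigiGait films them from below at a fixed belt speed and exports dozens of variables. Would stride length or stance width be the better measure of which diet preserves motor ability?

**Best answer:** Make swimming and rotarod your motor outcomes, and test pain sensitivity whenever you film gait. An intervention can leave mice more capable but also more sensitive. Animals protecting sore feet may shorten and broaden their steps even on a fixed-speed belt, so either variable could favor the wrong diet.

From baseline onward, run von Frey (0.4 g, ten touches per paw) and tail flick (mean of three) every other week. Omit mice with over two baseline withdrawals from pain analyses.

Finish the study with filmed swims at 25–30°C, letting buoyancy unload the feet. Divide distance by time for unbroken stretches without wall touches. Save all accelerating rotarod work, training included, for that final stage too. Exercise might modify the disease, although this is unproven. Express performance relative to unaffected littermates eating the same chow.

Suspect guarding if the worse walkers are more sensitive but win both tasks. The evidence behind this is sparse, so refilm after a non-sedating painkiller. If sensitivity is similar and the tasks agree with gait, your treadmill readouts are reasonable.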